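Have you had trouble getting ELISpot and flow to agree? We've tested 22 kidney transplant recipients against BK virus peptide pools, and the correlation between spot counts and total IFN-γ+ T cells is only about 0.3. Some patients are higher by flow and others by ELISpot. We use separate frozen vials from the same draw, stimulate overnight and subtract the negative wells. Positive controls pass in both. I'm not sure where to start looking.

These assays often agree poorly for BK, and my first suspect is that many responses are near the flow detection limit. A response of 50 spots per million PBMCs is only about ten cells in 200,000 acquired PBMCs, so counting noise and background subtraction can reshuffle patients in either direction. With 22 patients, your correlation is also imprecise, with a 95% interval of roughly -0.1 to 0.6.

Start with the data you have. Look at raw positive events, negative wells and ELISpot replicates, and mark samples with fewer than about 20 flow events or responses under two to three times background. If the disagreement sits mainly there, it is probably noise. Then put both readouts on the same denominator, IFN-γ+ cells per million live PBMCs. T cell fractions vary widely after transplantation, especially following depleting induction, so percentages of CD3 cells can rank patients quite differently from spots per PBMC.

If strong responders still disagree, look at vial handling. Compare viability, recovery and resting time, since counting errors directly change ELISpot results. Next check what each assay measures. ELISpot accumulates secretion from every cell, including NK cells, whereas flow captures what is made while brefeldin is present. Look for CD3-negative IFN-γ+ cells, make sure your gate includes activated CD3-dim cells, and inspect well images for merged spots. During long incubations without brefeldin, IFN-γ from true responders can also activate bystander MAIT, γδ and NK cells, which may inflate either readout despite background subtraction. To see whether this matters for BK, compare your flow results with and without MAIT (Vα7.2+ CD161-high) and γδ cells.

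For the next run, take six to eight patients, including the most discordant. Pool each patient's thawed vials, rest overnight, recount and split between assays using the same peptide lot at 1 to 2 µg/mL per peptide. Plate triplicates of 200,000 to 300,000 cells for ELISpot. For flow, stimulate duplicates of one to two million for about eight hours, adding brefeldin after the first two, and acquire everything.

If agreement improves, keep that workflow. If each assay reproduces itself but they still differ, report them separately, using ELISpot for low-frequency responses and flow for CD4 and CD8 phenotyping in clear responders.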